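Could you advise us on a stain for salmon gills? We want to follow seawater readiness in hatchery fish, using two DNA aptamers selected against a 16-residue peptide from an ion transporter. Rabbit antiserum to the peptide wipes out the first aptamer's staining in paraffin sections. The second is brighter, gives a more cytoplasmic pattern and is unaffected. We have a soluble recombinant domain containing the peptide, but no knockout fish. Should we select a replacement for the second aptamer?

Hold off on replacing it. Sixteen residues can accommodate two epitopes, and your rabbit may have responded to only one. In that case no dose of serum would cover the other.

Start with the experiment that tests this directly. Bind the serum's antibodies to protein A beads, wash, and divide them. Incubate one portion for an hour with 3 µM peptide and the other with buffer, then wash three times. Offer each aptamer separately to both portions at 1 µM for an hour. Wash three times again, release the DNA with 0.15 M NaOH and add equimolar HCl. Quantify replicates against a qPCR standard curve. A high ratio of peptide to buffer recovery for the second aptamer, with the first near background, means it can share the peptide with antibody.

Next, return to the gills. Pre-incubate 250 nM aptamer with your domain at 12.5 µM, and leave the protein in during staining. Look for a loss of signal that does not occur with an aptamer to an unrelated protein. Then blot an aptamer pull-down of gill homogenate for the transporter.

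Keep the aptamer if these agree, accepting that they cannot exclude extra targets. Replace it if they fail with sound controls. The cytoplasmic pattern may reflect epitope exposure, so see whether heat retrieval brings the patterns together.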